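Dear colleague,

How can a shortened protein tail bind its partner 14-3-3 in a tube, yet seem not to in cells? Binding needs a phosphate, which the chemist supplies but the cell must attach, and the missing residue helps with attachment too. A readout that depends on two processes cannot tell you which one a mutation has harmed.

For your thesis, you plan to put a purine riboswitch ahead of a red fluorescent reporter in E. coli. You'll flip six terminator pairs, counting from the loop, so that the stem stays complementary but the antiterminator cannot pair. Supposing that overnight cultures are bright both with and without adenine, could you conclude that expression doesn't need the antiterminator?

Your fluorescence also reflects two processes, and the flipped bases, like that residue, contribute to both. The tail's two defects reinforce each other, whereas yours would pull in opposite directions. A broken terminator lets transcription through with no help from an antiterminator, so brightness could make you abandon a true model.

Although the explanation is still missing, a terminator can falter after just four loop-end flips, with its pairing, GC content and U-tract as before. Find your own limit by adding one flip per construct from each end of the shared segment. Compare each with wild type after deleting the aptamer and upstream antiterminator strand, and set aside any that leak. Among the rest, look for the smallest that lock the full switch off, and check that both series agree.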